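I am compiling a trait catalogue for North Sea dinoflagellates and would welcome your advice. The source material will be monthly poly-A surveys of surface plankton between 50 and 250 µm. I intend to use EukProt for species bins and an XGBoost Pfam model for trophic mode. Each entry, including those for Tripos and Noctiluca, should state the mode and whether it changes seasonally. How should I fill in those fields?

Give each entry two prediction columns. In this kind of material, at least one species reads as steadily phototrophic under EukProt but heterotrophic from May to September under extended PhyloDB. With your present plan, you could catalogue it as unchanging and users would never see the contradiction.

Fill the second column by binning against PhyloDB with local species added, making sure each species occurs in both references. One serviceable setup is to require over 90% identity, retain the model's Pfams, zero-fill gaps, use the training scaler and classify profiles with more than 800 of those families expressed. Apply it identically, compare samples that pass in both, and summarise by monthly majority.

Add a field for conflicts with known biology or with summed photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression. You will need it, since EukProt's dinoflagellates collectively show very few photosynthesis transcripts despite their phototrophic labels.

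Write "stable across these two databases" for matching calls, and "unresolved" with both labels for differing ones. Enter "predicted seasonal switch" only where both columns show it and the pathways fit.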